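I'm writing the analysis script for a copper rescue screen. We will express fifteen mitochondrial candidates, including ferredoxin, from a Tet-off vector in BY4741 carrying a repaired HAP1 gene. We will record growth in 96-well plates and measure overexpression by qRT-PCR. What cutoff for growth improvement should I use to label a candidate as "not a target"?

That label assumes that anything important will show an effect in a system in good repair. Often a factor counts only once something else has used up the safety margin. In HeLa cells, for example, one RNA alarm pathway seems almost harmless until another stops protein production and depletes an inhibitor of cell death.

Repairing HAP1, which regulates respiratory genes, probably gives your mitochondria such a margin. Real targets could then score near zero, and no cutoff would separate them from irrelevant proteins. This happens with ferredoxin: overexpression protects ordinary, Hap1-defective BY4741 from copper, but rescue is suppressed by the repair and undetectable in W303. Whether your other candidates behave alike is unknown.

Collect the primary data in unrepaired BY4741, without adding antioxidant deletions, which can abolish protection or turn it into sensitivity. Have the script compare growth rates with empty vector across at least three independent experiments, and also divide each improvement by its fold overexpression. Use the repaired strain to describe background dependence, never to veto hits. Label the remainder "no rescue detected", and test those you care about with partial loss-of-function alleles, at a copper dose that hardly slows the wild type.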